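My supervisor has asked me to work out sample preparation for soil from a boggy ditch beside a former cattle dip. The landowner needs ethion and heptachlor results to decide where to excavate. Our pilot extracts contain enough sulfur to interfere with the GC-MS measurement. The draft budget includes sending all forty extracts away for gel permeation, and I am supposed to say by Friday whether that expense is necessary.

The argument for outsourcing would be that both targets are listed as copper-sensitive. However, the heavy losses belong to powdered copper, and assuming the same of granules could put my recovery estimate tens of percentage points too low. With coarse metal, more than four-fifths should survive in solvent. Lower surface area probably explains this, although rinsing and cooling may contribute, so I will keep every step.

I need high-purity granules about 0.4–2 mm across. After activation in concentrated hydrochloric acid, they go through ultrapure water, methanol and dichloromethane, three rinses apiece. I will feed in half-teaspoon portions until the latest keeps its color, refrigerate until morning, and replenish if there is more blackening.

Nothing here guarantees success in ditch soil or at trace levels. Before Friday I will compare treated and untreated spiked extracts in triplicate, adding internal standard after cleanup. Recovery is 100 times the treated response over the untreated response, each normalized to that standard and corrected for native pesticide. If recovery holds and the sulfur signal disappears, we can do the work here.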